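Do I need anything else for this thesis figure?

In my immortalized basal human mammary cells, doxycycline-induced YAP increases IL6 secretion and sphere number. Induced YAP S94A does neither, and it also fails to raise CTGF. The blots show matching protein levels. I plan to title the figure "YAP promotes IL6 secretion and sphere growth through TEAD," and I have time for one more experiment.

Spend it on TEAD depletion, because your title could be backwards. Besides disrupting TEAD binding, S94A loosens YAP's association with serum response factor (SRF). IL6 and sphere responses can vanish with the mutant yet grow when TEAD is removed. CTGF won't separate the explanations, since both factors regulate it.

1. Check which TEADs your line expresses and silence them together, for example TEAD1, TEAD3 and TEAD4.
2. Run empty vector and wild-type YAP with either control or TEAD shRNA, all with doxycycline. Avoid hyperactive YAP, whose anchorage-independent growth muddies sphere counts.
3. Verify reduced CYR61 and ANKRD1. Otherwise the test tells you nothing.
4. For each readout, subtract the matching vector value from the YAP value, then divide the knockdown difference by the control difference. Look at raw baselines too.

A result close to zero in healthy cultures supports your title, ideally backed by rescue with shRNA-resistant TEAD. About one or more argues against it, although leftover TEAD remains a caveat. Anything between suggests partial dependence or incomplete silencing. The SRF evidence is narrow, so include an SRF shRNA arm if you can.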